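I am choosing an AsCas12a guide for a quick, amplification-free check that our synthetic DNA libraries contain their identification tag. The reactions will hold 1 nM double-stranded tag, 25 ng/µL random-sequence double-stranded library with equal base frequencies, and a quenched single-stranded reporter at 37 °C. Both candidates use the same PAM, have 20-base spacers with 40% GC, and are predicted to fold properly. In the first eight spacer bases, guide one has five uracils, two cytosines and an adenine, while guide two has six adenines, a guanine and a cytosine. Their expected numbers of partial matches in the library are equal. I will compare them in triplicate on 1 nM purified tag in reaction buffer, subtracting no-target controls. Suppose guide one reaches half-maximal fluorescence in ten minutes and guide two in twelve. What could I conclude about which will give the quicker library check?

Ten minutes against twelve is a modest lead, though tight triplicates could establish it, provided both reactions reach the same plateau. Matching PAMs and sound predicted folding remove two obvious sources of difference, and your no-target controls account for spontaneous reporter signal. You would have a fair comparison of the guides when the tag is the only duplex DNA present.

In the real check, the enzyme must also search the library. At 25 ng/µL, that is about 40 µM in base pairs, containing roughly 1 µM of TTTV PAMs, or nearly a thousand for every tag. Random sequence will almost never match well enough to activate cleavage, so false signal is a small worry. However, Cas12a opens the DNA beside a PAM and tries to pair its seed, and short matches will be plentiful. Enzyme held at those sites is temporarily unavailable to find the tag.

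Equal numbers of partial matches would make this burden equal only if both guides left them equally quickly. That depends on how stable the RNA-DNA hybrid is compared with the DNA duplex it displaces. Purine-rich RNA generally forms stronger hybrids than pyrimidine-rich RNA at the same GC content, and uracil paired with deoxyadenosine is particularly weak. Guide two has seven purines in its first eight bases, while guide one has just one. Does a weaker hybrid actually buy a faster search? It might release decoys sooner, but it might also fail more often at the true target, and I cannot calculate the balance inside the protein. Here I have to lean on how such guides have behaved in experiments. Background DNA tends to delay uracil-rich seeds severalfold, while adenine-rich, low-GC seeds lose much less speed, even with equal numbers of decoys. Why this happens is unsettled, and the pattern rests on limited evidence, so it can rank candidates without predicting their times.

Your buffer result would thus show only that guide one is slightly faster on purified tag. For illustration, a threefold delay would take it to thirty minutes, whereas a 1.5-fold delay would take guide two to eighteen. I would favour guide two for the library check, with moderate confidence.

Add 25 ng/µL of tag-free library to your triplicates with 1 nM tag, and use that library alone as the no-target control. Those half-times will test the ranking and tell you how long the routine check needs to run.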